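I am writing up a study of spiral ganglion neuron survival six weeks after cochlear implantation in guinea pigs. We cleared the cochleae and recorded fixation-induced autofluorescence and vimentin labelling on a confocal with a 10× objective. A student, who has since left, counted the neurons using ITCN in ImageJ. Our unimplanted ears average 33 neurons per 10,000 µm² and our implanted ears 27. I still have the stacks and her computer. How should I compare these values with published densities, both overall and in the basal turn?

Hold off on the comparison until you know which ITCN she used. Unimplanted guinea pig ears should average around 20 neurons per 10,000 µm², and a mean above 30 calls for a threshold check. The UC Santa Barbara release has an adjustable detection threshold, whereas the official ImageJ download is reportedly fixed at 0.0. The latter yields about 1.6 detections for each neuron counted by eye, probably by including weak peaks. Taken at face value, your numbers could suggest unusually good survival.

1. Start ITCN on her computer. If there is no threshold box, treat her results as obtained at 0.0.
2. In that case, repeat the analysis in the Santa Barbara release at 0.1. This is the change that matters most. Begin with a 17 µm cell diameter and an 8.5 pixel minimum distance, adapting the entries to your pixel size.
3. Trace Rosenthal's canal in about five mid-modiolar sections per region, leaving out any in the electrode's shadow. Density is 10,000 × count / area in µm².
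4. Should a rerun prove impossible, multiply the values obtained at 0.0 by 0.63. Your means would become about 21 and 17. Never do this to results produced at 0.1.
5. Have someone count a subset of the same outlines manually and blind, sampling all turns. Their total divided by the software's total is your own factor, and it takes priority. The evidence for 0.63 is slim, and it is too crude for individual sections.
6. Derive a separate factor for the basal comparison, because the overcount varies along the cochlea.
7. Find out the plug-in source, threshold and correction behind each published value, writing to the authors if necessary. Give the same details in your paper, and compare only densities that are on a common scale.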